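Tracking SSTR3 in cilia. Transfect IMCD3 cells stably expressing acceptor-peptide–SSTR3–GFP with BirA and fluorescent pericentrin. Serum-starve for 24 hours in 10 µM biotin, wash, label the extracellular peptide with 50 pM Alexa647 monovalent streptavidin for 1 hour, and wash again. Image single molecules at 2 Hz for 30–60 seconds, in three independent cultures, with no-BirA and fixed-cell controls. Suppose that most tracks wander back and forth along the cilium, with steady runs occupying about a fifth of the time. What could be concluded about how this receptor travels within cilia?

The interpretation depends on whether sparse labelling gives representative tracks and whether 2 Hz imaging can separate diffusion from motor transport.

Free biotin starts at 200,000 times the streptavidin concentration, so carryover could exhaust the label. However, three roughly hundredfold washes would leave about 10 pM, and poorer washing would mainly reduce the number of spots. Tracks that depend on BirA show that enough label survived. With a rough association rate of a million per molar per second, 50 pM labels at most about a sixth of accessible receptors in an hour, and monovalent streptavidin cannot crosslink them.

Timing matters more. Intraflagellar transport at roughly 0.6 µm/s moves a receptor 0.3 µm per frame, whereas diffusion at roughly 0.2 µm²/s gives steps of about 0.45 µm. Single steps therefore cannot distinguish them. Over five seconds, though, transport covers 3 µm against about 1.4 µm for diffusion, and does so at uniform speed. Chance alone puts about a fifth of random steps in same-direction stretches of five or more, so runs must be defined by sustained, steady velocity as well as direction. Fixed cells measure localisation noise but cannot test this, whereas shuffled steps can. Any false runs would mean that diffusion is even more dominant.

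Conversely, motor attachments lasting under a second or so would be missed. Overturning the result would require much of the wandering to consist of rapid switches between opposing trains. That is less likely than ordinary membrane diffusion, especially if mean squared displacement initially grows linearly with time.

The supported conclusion is that tagged SSTR3 in these unstimulated cells travels within cilia mainly by diffusion, with intermittent directed movement occupying roughly a fifth of the time. The runs are consistent with transient coupling to intraflagellar transport, although assigning them to that machinery requires co-imaging trains or inhibiting the motors.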